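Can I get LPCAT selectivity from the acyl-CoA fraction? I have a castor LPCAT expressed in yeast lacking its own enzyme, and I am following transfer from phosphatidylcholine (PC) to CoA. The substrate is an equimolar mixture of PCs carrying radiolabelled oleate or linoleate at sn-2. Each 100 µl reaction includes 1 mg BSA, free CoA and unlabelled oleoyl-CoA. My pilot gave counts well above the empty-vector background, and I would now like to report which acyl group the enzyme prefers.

Yes, collect the acyl-CoA and compare its two labelled acyl groups, making sure that you keep the precipitated BSA with the aqueous phase. That protein carries most of your product.

Acyl-CoA counts become misleading when a product is destroyed during incubation. This happens with ricinoleoyl-CoA, which yeast thioesterases hydrolyse quickly and BSA barely protects. In that case, you must add the free acid to the acyl-CoA and use a CoA scavenger to distinguish transfer from phospholipase activity. Your gene comes from castor, but your labelled groups are oleate and linoleate. Both form ordinary unsaturated C18 acyl-CoAs that remain recoverable with this much BSA, so the usual measurement is appropriate.

1. Deliver 9 nmol of the labelled PC mixture to freeze-dried microsomes containing about 40 µg protein. Prepare empty-vector microsomes in the same way.
2. Add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer at pH 7.2. Incubate for an hour at 30 °C.
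3. Stop the reaction with acetic acid and extract with chloroform/methanol. Draw off the lower phase without disturbing the protein at the interface.
4. Wash the aqueous phase and protein three times with chloroform. This removes unreacted PC, whose label would otherwise be counted as product.
5. Saponify the washed material, acidify it and extract the fatty acids.
6. Separate oleate from linoleate with a system that resolves them by unsaturation, such as silver nitrate thin-layer chromatography of their methyl esters, and count each band.
7. For each group, calculate transfer = (acyl-CoA dpm − empty-vector acyl-CoA dpm) / specific radioactivity.

Divide linoleate transfer by oleate transfer. Because you supplied equal amounts of the two substrates, a ratio above one indicates a preference for linoleate under these conditions. Report that ratio with the variation among your replicates.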